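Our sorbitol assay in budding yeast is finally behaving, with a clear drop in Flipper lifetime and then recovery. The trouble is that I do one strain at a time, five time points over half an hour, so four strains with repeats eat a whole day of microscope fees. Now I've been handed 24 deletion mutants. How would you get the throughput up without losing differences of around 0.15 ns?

I'd run strains in parallel in a glass-bottomed 96-well plate, using saved stage positions and staggered sorbitol additions. Much of your half hour is probably waiting. At about 45 seconds per well including the move, you can visit eight wells every six minutes, so each run holds seven mutants and a wild type. All 24 then take four runs, or roughly three hours per biological replicate.

- Coat wells with concanavalin A so cells stay put, and grow, stain and settle them off the clock, staggering batches to keep staining time and growth phase equal.
- Record all baselines first, then shock each well just before its first visit so the delays match. Add an equal volume of double-strength sorbitol containing probe, which mixes well and keeps the dye constant.
- Image fields of 30 or more cells and pool their membrane photons into one decay. Around 100,000 photons should put fitting noise well below 0.15 ns. Use coarser pixels before more laser, since pile-up shortens lifetimes.
- Compare each well's change from baseline with that run's wild type, and shuffle positions between days. Keep the baselines too, because lipid mutants may differ at rest.

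Before committing, run eight wild-type wells to check the timing and scatter, and look at the day-to-day variation in your existing repeats. If the standard deviation of the response between independent cultures is about 0.05 ns, three or four replicates should pick up 0.15 ns. At 0.1 ns you need about eight, so screen with three and spend the rest on candidates. Either way, confirm hits with fresh cultures, as 24 comparisons can easily produce a false one.

Without a motorised stage, cut down to baseline, the trough and one mid-recovery point, moving between wells by hand. Check on your existing curves that those three capture the differences you care about, and save the full time course for the hits.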